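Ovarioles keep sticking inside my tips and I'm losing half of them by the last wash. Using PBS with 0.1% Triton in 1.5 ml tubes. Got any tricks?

Coat your tips with BSA, since ovarioles cling to bare plastic. Pipette 1 to 3% BSA in your PBS-Triton up and down a few times before touching the tissue, and cut a few millimeters off the end. Adding 0.2 to 0.5% BSA to the washes after fixation helps too.

Better still, keep them out of the tip during washes. Let them settle for two or three minutes, then draw off the liquid with a P200 against a dark background, leaving about 50 µl. Expel it into a glass dish so you can rescue strays.

If you're still losing them, keep the ovaries whole, just teased open at the tips, and separate the ovarioles on the slide. Whole ovaries sink quickly and are easy to see.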